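Staining for F4/80 is meant to pick macrophages out of mouse tissue. In brown fat after cold exposure, it also picks out dendritic cells, which probably account for most of the apparent macrophage division. Staining controls need not raise any alarm, because an antibody can bind its proper target on the wrong cell. A signal can be perfectly real and still belong to more than one kind of thing.

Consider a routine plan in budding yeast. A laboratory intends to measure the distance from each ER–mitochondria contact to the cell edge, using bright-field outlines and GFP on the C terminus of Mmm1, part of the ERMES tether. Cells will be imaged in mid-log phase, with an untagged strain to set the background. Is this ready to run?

Again a lone marker admits objects to the analysis, so whatever shares it will be measured too. Mmm1 corresponds to F4/80, and the untagged strain to the reassuring staining control. In place of dendritic cells come clusters that lie away from mitochondria, which would add false positions to the distribution.

For reasons unknown, about a quarter of cells with tagged Mmm1 have foci apart from both mitochondria and the other subunits, even with normal growth and average counts. The plan therefore needs revising. Tag native Mdm12 or Mdm34 at the C terminus, add a mitochondrial matrix marker, and collect whole-cell stacks at 0.2–0.3 µm spacing. Measure only foci that touch a mitochondrion in individual slices.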